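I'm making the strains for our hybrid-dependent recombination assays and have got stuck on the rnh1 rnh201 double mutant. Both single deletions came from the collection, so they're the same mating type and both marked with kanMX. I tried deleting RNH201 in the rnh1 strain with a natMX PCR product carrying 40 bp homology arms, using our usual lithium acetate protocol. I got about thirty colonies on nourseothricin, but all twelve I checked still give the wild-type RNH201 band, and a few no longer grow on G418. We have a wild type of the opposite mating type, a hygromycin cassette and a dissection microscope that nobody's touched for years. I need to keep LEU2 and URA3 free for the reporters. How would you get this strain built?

I'd redo the deletion with long homology arms. The colonies that lost G418 resistance are the clue: natMX and kanMX share the TEF promoter and terminator, so your cassette has hundreds of bases of homology at rnh1::kanMX and only 40 per side at RNH201. A standard hygromycin MX cassette would have the same problem.

You can use that marker swapping to your advantage:

- Transform the rnh201::kanMX single with natMX, and pick a nourseothricin-resistant, G418-sensitive colony.
- Amplify rnh201::natMX from its genomic DNA with 300 to 500 bp of flank on each side.
- Transform about 1 µg into the rnh1 strain, and allow three to four hours of recovery in YPD.
- Select on 100 µg/ml nourseothricin, then replica plate onto 200 µg/ml G418 to eliminate marker swaps.
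- Check double-resistant colonies for both junctions and loss of the ORF at each locus. Verify the starting singles too, since collection strains are occasionally wrong.

That should take two to three weeks. The double mutant is viable, so you should have no trouble recovering it.

As a backup, cross the rnh201::natMX strain to your opposite mating type wild type, recover a resistant spore of that mating type, and cross it to rnh1::kanMX. A quarter of the spores should be doubles. Collection strains sporulate poorly, so allow five to seven days in 1% potassium acetate with the required supplements at room temperature. This route is slower, but gives you wild-type, single and double siblings together.

The microscope may only need a new needle, but you can manage with random spores. Digest with Zymolyase, disperse well and plate on both drugs, then confirm haploids by mating type PCR, because surviving diploids will also grow.

Either route leaves LEU2 and URA3 free. Freeze two or three independent isolates straight away and introduce the reporters last, since the double mutant's elevated recombination can rearrange them during construction.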